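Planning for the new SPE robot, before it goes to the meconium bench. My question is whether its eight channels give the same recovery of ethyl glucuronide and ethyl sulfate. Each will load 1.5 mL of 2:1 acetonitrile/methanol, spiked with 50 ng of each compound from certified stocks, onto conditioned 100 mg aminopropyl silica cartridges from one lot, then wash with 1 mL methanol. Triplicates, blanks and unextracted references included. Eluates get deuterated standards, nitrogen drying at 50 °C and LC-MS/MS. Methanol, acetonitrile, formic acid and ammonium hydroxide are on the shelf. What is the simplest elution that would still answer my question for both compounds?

What holds these two compounds on the cartridge? Both are small, polar anions, so they will pair with protonated aminopropyl groups, with hydrogen bonding helping in the acetonitrile-rich load. Whatever survives my methanol wash will be held mainly by charge, which makes more plain methanol a poor eluent and acetonitrile a worse one. I have to remove the charge from either the analytes or the sorbent.

Formic acid might release ethyl glucuronide by protonating its carboxylate. Ethyl sulfate is far too strong an acid for that, and would stay ionised on a fully charged surface, leaving me dependent on displacement by formate. Ammonia acts on the sorbent instead. A large excess should neutralise enough of this weak exchanger to release both compounds together, and brief contact will hardly trouble silica that I use only once.

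Would the glucuronide's hydroxyl groups still hold it back without a water-rich eluent? They might cause some tailing, but methanol competes well for hydrogen bonds, concentrated ammonium hydroxide brings a little water, and 50 ng poses no solubility problem. Two millilitres is also many bed volumes for 100 mg of packing. More water might improve recovery, at the cost of much slower drying. Since I am comparing channels with one cartridge lot, I need a reproducible, readily measured recovery, and it does not have to be complete.

Could the later steps hide a difference? The deuterated standards go in after extraction, so they correct for drying and ionisation while leaving cartridge losses visible. Neither analyte should evaporate as its salt at 50 °C, and the excess ammonia will leave with the solvent. There is no meconium here to compete for sites, and my unextracted references will already reveal a uniformly poor yield.

I'll elute every channel with 2 mL of methanol containing 5% concentrated ammonium hydroxide by volume, from one freshly mixed batch. I'm fairly sure that will recover enough of both compounds to compare all eight.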